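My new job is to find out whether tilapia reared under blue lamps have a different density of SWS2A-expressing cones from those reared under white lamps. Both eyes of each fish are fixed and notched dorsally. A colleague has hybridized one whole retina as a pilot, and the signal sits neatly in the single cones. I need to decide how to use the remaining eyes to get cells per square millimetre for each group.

Neat signal only tells me about cells that are still there. Hybridization seems to dislodge photoreceptors in patches, so counting fluorescent cells could turn uneven damage into an apparent lamp effect. Extra counting frames would not bring those cells back. I must therefore keep one retina per fish unhybridized and take my densities from it.

I will probe its partner to learn which cones carry SWS2A, checking against brightfield across the retina. Lighting can change expression, so both groups need this check.

If all single cones are positive, and only those, I can count them by shape in the untreated mount at roughly 200 systematic random sites, dividing by frame area in mm². If only some are positive, shape cannot pick them out. I would then map the label in several fish and report the densities as probable underestimates.

The evidence for this loss is thin, and I have no correction factor to borrow. I will divide labelled by morphological density in each region to see my own shortfall, remembering that shrinkage can hide it.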